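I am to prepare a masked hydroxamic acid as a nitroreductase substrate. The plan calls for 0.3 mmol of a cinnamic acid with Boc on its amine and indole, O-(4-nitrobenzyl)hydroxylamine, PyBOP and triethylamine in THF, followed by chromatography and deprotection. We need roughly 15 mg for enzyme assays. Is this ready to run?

The obvious fear is that the drug's own amine will attack the activated acid, but its Boc group prevents that.

I also notice that this is a stock method applied to a nitroaryl mask, and such methods fail when the particular building block decomposes before it can react. That happens, for no established reason, with the 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamine. For that mask I would make the hydroxamic acid first and alkylate it.

Mine is nitrobenzyl, though, which is known to couple in about 60–90% yield with exactly this activator, base and solvent. That leaves ample material, and the route fixes the mask on oxygen. I'll set it up as written.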